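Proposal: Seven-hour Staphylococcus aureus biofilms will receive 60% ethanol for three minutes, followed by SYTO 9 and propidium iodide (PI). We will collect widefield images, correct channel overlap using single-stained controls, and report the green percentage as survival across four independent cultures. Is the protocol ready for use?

Review: Bleed-through is the usual objection, but your single-stained controls cover it. My concern is that a casualty is recorded only while it can still carry a label, and advanced injury may end that ability. With fluorescent reporter viruses, dying cells lose their glow, so the furthest-gone infections get scored as no infection.

Your equivalent would be a bacterium with no nucleic acids left for PI to stain, and the outcome would be exaggerated survival. SYTO 9 also labels the cell margin, where PI fails to displace it, so such cells can persist as rings that widefield imaging renders as healthy green dots.

Please describe green as an upper bound on survival and red as a lower bound on damage. Because evidence from other groups is mixed, inspect your green cells by structured illumination and reclassify hollow ones as damaged. Drop both bounds if red shells around green interiors are common, and add colony counts before claiming survival.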